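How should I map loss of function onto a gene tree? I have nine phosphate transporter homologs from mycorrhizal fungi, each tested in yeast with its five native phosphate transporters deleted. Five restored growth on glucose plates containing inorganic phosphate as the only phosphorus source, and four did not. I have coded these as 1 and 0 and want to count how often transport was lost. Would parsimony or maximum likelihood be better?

A reconstruction run now could count weak transporters as evolutionary losses, whichever algorithm you choose. Your zeros mean only that those proteins could not cover the yeast's full phosphorus needs.

Check the coding first. Raise the strains on 1 mM glycerol-3-phosphate, an organic source the mutant can use, then wash them and remove all phosphorus for four hours. Spot them on two matched series of 0, 0.1, 1 and 10 mM phosphate, one containing 1 mM glycerol-3-phosphate. The background growth it provides lets modest uptake become visible. Put empty vector, a known transporter and wild type on each plate. Score the supplemented series at roughly three days, allowing six for the other.

Code rescue on phosphate alone as active. Code a phosphate-dependent lead over the vector seen only with supplement as probably weak, and everything else as undetected. The supplement has a short track record, so test pivotal tips with radiolabeled phosphate.

Then reconstruct with weak proteins counted as retaining transport. Repeat with undetected tips treated as unknown, since failure in yeast does not establish loss in the fungus.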